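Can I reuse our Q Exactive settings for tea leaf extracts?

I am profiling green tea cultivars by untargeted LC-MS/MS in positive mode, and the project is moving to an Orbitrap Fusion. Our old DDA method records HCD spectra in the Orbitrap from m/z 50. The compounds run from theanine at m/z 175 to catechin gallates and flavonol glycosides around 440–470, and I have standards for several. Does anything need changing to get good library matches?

Best answer: Yes, raise the fixed first mass to about m/z 85. Although 50 works on a Q Exactive, a Fusion can detect HCD fragments poorly above roughly five times the first mass. Your useful range would end near 250, weakening the aglycone ions at 287 and 303 that help identify your glycosides. Starting at 85 extends it to about 425. If you need theanine's fragments below 85, add a scan from 50 for precursors under 250.

The ratio rests on limited evidence, and labs report mixed results, so check it with your standards. Run a light, a middling and a heavy one from 50, 70, 85 and 100, with collision energy and ion filling unchanged. Compare the absolute intensities of the large fragments and surviving precursor, then keep the lowest start that preserves what you need. Seeing intact gallates may take a value nearer 100.

Tune collision energy afterward, and inspect the glycoside matches separately, since a good theanine match says little about them.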